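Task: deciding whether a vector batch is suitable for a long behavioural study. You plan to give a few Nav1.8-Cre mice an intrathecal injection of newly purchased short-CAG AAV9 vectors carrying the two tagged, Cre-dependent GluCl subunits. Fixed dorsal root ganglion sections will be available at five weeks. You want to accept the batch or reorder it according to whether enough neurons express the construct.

Risk: You could discard usable vector. Anti-GFP staining of this pair is weak in sections even when the channels function, so a poor antibody count alone cannot condemn a batch.

Check: Before applying your acceptance criterion, measure neuronal staining in injected and uninjected ganglia with the same settings. Preserve adjacent sections RNase-free. Trust the count when positives form their own population, the others sit at uninjected levels, and modest cutoff changes have little effect. Failure shows that the staining is uncountable without revealing the reason.

Remedy: If it fails, perform RNAscope on the preserved sections with an eGFP probe. Define positives as cells brighter than the mean plus two standard deviations of a negative-control probe. Assess leak in injected Cre-negative mice for either assay; with RNAscope, it should involve less than a tenth of neurons. This gives a workable count, though superior accuracy is unproven.

Decision: Judge delivery from the countable assay and its leak control. Since signal can come from one subunit alone, advance a passing batch to functional confirmation.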